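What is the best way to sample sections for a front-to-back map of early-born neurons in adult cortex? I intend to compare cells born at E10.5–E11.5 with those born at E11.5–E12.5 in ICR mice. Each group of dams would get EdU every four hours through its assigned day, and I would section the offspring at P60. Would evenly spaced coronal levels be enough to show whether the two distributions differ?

Change the E11.5–E12.5 group to four intraperitoneal injections of 15 mg/kg each, six hours apart, before you think about sections. Count noon on plug day as E0.5.

Matching the schedules looks tidy, but it could erase half your comparison. In ICR mice, four-hourly dosing over E10.5–E11.5 leaves somewhat more than half of the pups alive to adulthood. With frequent dosing the next day, probably at the same interval, almost every pup is stillborn or abandoned. The four-injection schedule does give adults.

Keep separate dams for the earlier window, give them six injections of 15 mg/kg four hours apart, and expect about two pups in five to be lost.

Evenly spaced levels, matched anatomically between brains, are a sensible way to sample. Since six-hour spacing may miss some cells, a difference in raw totals need not mean that more neurons were born on one day. Plot each level as a share of that brain's labeled neurons, and compare the shapes of the two profiles.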